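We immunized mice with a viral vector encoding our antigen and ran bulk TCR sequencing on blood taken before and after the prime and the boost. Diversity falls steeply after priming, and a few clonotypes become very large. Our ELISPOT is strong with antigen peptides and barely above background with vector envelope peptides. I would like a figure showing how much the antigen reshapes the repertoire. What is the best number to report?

The usual choice is the fold drop from baseline, with ELISPOT cited to rule out the vector. The flaw is that an empty vector can cut diversity about as much as the vaccine, roughly tenfold, even with an ELISPOT like yours. That assay detects one cytokine in response to the peptides you supplied. Sequencing registers all expansions, potentially including those against other particle proteins and producer-cell residues.

1. Above all, sequence an empty-vector group with the same production, dose, route and schedule. Bleed both groups before and after every injection, and downsample to equal depth.

2. From clonotype frequencies p, compute D = exp(−Σ p ln p), then log10(D_after/D_before) per mouse. Report the difference between groups, because only that excess supports an antigen effect. Equal drops do not mean the vaccine failed.

3. Total the frequencies in bins divided at 0.01%, 0.1% and 1%. The top bin may separate groups that diversity cannot. Judge the gap against mouse-to-mouse scatter.

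4. Find V/J biases and shared clonotypes that recur only in vaccinated mice, expecting little sequence overlap. Check roughly for bystander effects by seeing whether clonotypes common to all baselines hold steady.

5. Confirm candidates by sequencing peptide–MHC multimer-sorted cells, since bulk trends may not carry over.

6. Restimulate cells with the whole vector preparation to catch responses that envelope peptides miss. This cannot substitute for step 1.

The evidence is limited to few animals and one platform, so let your controls establish the size of the effect. A buffer-only group will isolate handling and time.

With your present data, say that reduced diversity and clonal expansion followed immunization, and that antigen and vector contributions cannot be separated. Present ELISPOT separately as evidence that an antigen response exists.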